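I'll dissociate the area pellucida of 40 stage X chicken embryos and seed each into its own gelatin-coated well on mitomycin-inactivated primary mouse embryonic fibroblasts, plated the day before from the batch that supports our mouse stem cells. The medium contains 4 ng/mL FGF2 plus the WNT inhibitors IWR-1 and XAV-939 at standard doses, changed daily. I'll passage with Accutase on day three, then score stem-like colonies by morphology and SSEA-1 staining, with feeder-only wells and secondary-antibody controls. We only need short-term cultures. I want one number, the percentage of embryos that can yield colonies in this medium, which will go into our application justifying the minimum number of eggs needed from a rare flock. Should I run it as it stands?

I need a percentage that can justify using rare eggs, so I should ask what else could set it besides the embryos and the medium.

Could I count the wrong cells? Feeder-only wells and secondary controls cover background. Primordial germ cells also carry SSEA-1, but they are few at stage X and tend to be round and loosely attached, so requiring adherent colonies after passage largely deals with them. Long-term pluripotency isn't my claim.

FGF2 with WNT inhibition is a coherent way to restrain differentiation, and the medium is what I'm testing anyway. Dissociation will kill some cells, but each embryo supplies many thousands. Forty independent embryos give a 95% interval of about ±15 percentage points at worst, which is usable.

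That leaves the feeders. Supporting mouse stem cells shows that this batch is healthy, but mouse cells typically rely on LIF, whereas I'm asking chicken cells to grow under FGF2. Feeders supply matrix, survival factors and differentiation signals, and these vary between fibroblast sources. Tankyrase inhibitors won't neutralise those differences. Nor does a short culture protect me, because attachment and survival through the first passage are exactly what I'm scoring.

If these feeders suit chicken cells poorly, all 40 wells share the handicap, and none of my controls reveals it. I'd get a low, respectable-looking percentage, blame the embryos, and request more rare eggs than necessary. I don't know that this will happen, but nothing I have excludes it, and it bears directly on the word "minimum".

A second feeder would test that. The STO fibroblast line is a readily available, distinct option, though I can't assume it is better. Dividing each embryo between wells of half the area would preserve seeding density and all 40 comparisons without costing more eggs.

So I won't run it unchanged. I'll split each embryo between my primary fibroblasts and inactivated STO cells, keep everything else identical, and report the percentage for the better feeder, naming it and giving the confidence interval.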